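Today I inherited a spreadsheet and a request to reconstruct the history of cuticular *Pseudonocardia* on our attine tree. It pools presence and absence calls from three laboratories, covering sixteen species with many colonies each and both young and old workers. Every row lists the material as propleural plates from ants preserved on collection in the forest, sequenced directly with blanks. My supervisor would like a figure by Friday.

Could any of these positives mean something other than natural cuticular carriage? That would worry me with captive ants, which can gain new bacteria, or with whole-body extracts, which bring in similar gut strains. But every row is a dissected plate from an ant preserved in the forest, so I have no reason to recode anything. I'll match the species names to the tips, fit the usual discrete-state models to the calls as supplied, and plot the ancestral state probabilities for Friday.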